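Living systems often have two ways of reaching the same end, and an instrument that watches only the end can miss a complete change of means.

Consider the Golgi, the cell's dispatch centre. Disable one of its sorting factors and fluorescent cargo may leave as fast as ever, carried off in tubules that apparently skip sorting. The fault emerges when those tubules are blocked too.

Or take annexin A2, a surface protein that gets shortened on cells grown in serum. Two enzymes cut it at nearly the same place, so stopping one leaves a similar fragment. In both cases an understudy keeps the measurement steady.

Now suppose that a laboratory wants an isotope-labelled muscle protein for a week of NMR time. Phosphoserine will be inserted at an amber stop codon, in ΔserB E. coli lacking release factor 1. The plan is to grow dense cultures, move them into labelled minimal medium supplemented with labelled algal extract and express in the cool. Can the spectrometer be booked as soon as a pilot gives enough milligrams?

Milligrams are another measure of the end alone. The understudies here are ordinary transfer RNAs that nearly match the stop codon. With the release factor gone, they fill the position with ordinary amino acids, just as the tubules move cargo and the second enzyme cuts. The harvest looks ample, but up to 90% can lack phosphate, and the week could be spent on the wrong molecule.

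These transfer RNAs are essential, so blocking them is no option. The known remedy is to drop high-density labelling in this host. Dilute a starter a hundredfold directly into complete labelled medium, induce during exponential growth and express at 25–37°C. The warm end gives roughly 80–90% phosphorylation, on limited evidence. Book the instrument once a Phos-tag gel, which retards phosphorylated protein, shows that the pilot makes enough of that form, and recheck the labelled batch.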